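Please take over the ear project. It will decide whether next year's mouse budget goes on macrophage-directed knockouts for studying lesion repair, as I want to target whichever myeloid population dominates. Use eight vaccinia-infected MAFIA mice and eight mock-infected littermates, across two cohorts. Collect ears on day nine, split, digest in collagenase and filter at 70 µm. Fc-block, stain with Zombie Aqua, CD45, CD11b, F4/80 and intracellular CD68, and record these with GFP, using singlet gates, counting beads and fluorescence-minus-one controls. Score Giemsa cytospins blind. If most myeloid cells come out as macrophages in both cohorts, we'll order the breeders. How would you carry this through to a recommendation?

The recommendation depends on whether a cell scored as a macrophage really is one. F4/80, CD68 and Csf1r-driven GFP work reasonably well in resting skin, where recruited cells are scarce. A day-nine vaccinia lesion, however, is likely to contain many monocytes and neutrophils. Both express CD11b and can carry the MAFIA reporter, inflammatory monocytes express F4/80 and CD68, and permeabilised neutrophils can show some CD68. Eosinophils also carry F4/80. Several populations could therefore merge into an apparent macrophage majority.

The controls would not expose this. Fluorescence-minus-one tubes establish positivity without establishing identity, and a second cohort would repeat the misclassification. Giemsa cytospins could reveal a large granulocyte fraction, but activated monocytes resemble macrophages, ring-shaped nuclei occur in both monocytic and granulocytic mouse cells, and unsorted slides cannot link morphology to a gate.

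Digestion is a smaller concern. It can under-recover macrophages, while dead neutrophils are lost with the scab, so a narrow lead would mean little, although a wide one would remain informative about living cells. The reporter's suicide construct should not matter, because no dimeriser is given.

Misclassification is a substantial risk, though the true majority cannot be predicted confidently. The study should proceed with two changes. First, add Ly6G, Ly6C, Siglec-F, CD64 and MerTK, counting Ly6G-positive cells, eosinophils and Ly6C-high monocytes separately before assigning macrophages by CD64 and MerTK. Second, make the cytospins from those populations, sorted from an unfixed aliquot, to check their identities. Recommend the breeders only if macrophages so defined still dominate the counts per infected ear in both cohorts. Otherwise, direct the budget towards the population that does, recognising that abundance nominates a target without proving a role in repair.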